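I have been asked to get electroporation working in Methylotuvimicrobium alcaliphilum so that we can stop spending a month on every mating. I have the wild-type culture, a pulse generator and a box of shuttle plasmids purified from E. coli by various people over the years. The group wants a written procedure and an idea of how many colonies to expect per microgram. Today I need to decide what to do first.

A colony appears only when a plasmid enters a cell, survives there and replicates. Tuning the pulse helps entry, but the DNA also arrives bearing the methylation of whichever E. coli made it. My instinct would be to use unmethylated DNA, which suits many bacteria. In this species, though, DNA lacking Dcm methylation, or both Dam and Dcm methylation, can yield nothing. The marks may shield it from cutting, although that is unproven.

So I will trace each tube first. Anything from JM110, INV110, BL21 or an unrecorded host gets remade in Dam⁺ Dcm⁺ TOP10. I will pulse it beside a known replicating vector from TOP10 and a no-DNA control.

Only then will I vary buffer, voltage and recovery, over about three trials, confirming colonies by PCR. The evidence is narrow, so I need our own figure for colonies / (micrograms of DNA × fraction plated).

If IncP vectors still struggle, the wild type's native plasmid may be competing with them. That would affect matings too, so I would try a cured recipient.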